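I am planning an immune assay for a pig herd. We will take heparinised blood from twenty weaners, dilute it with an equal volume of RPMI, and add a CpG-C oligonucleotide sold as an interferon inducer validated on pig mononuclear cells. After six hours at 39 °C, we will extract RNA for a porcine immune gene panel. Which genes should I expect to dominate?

Most people would ask whether pigs recognise that oligonucleotide, but its validation on pig cells answers this. What the validation leaves open is the move from purified cells to an unfractionated sample. The material removed during purification can influence a stimulus, so the same receptor ligand need not switch on the same program in both.

Your supplier's claim concerns isolated cells, while your assay retains plasma, granulocytes and red cells. A forecast based on that claim may overstate interferon, and you could mistake healthy animals for poor antiviral responders.

The warning comes from human blood in acid-citrate-dextrose. Over six hours, the oligonucleotides CpG-C and ORN-8L can induce chiefly IL-1/NF-κB genes there, without an evident interferon signature, although the small molecules R837 and R848 produce one. Plasma acting on the oligonucleotides is a possible but untested reason. Even the human findings vary among laboratories, and your species and anticoagulant differ, so I only suspect that inflammation will dominate.

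Settle it with a few pigs before sampling the herd. Split each bleed into whole blood and mononuclear cells, and titrate endotoxin-free CpG-C in both. Include R848, recombinant porcine IFN-α and unstimulated wells. Score IL1B, IL6 and TNF as one set, and ISG15, MX1 and RSAD2 as another. If the blood controls work but CpG-C raises the second set only in isolated cells, use those cells for TLR9 questions, or R848 for an interferon assay in blood.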